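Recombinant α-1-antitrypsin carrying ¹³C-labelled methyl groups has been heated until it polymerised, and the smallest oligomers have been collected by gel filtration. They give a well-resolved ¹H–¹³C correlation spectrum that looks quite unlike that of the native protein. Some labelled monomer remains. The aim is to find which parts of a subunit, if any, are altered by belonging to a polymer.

A methyl shift reports local packing. A polymer subunit can therefore differ from native protein both because its reactive loop has entered sheet A and because it has neighbours. To isolate the second effect, subtract a cleaved, loop-inserted monomer. For each nucleus:

δ(polymer) − δ(reference) = [δ(polymer) − δ(fully inserted)] + [δ(fully inserted) − δ(reference)].

Only the first bracket concerns polymerisation. Removing the second requires a complete inserted strand, and strand length is set by the cut. Glu-C is economical because it escapes trapping, but its P5–P4 cut leaves the strand four residues short. The second bracket then reaches about 0.3 ppm near the base of sheet A and resembles a subunit contact. It follows that the reference should be cut at P1–P1′, with chymotrypsin.

1. Run a pilot digest, since enzyme activity varies. Allow for losing much of the antitrypsin as covalent complex.
2. Incubate bovine chymotrypsin with antitrypsin at a molar ratio of about 1:1.5 overnight at 37 °C, then add an inhibitor cocktail covering serine proteases.
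3. Separate by anion exchange in 20 mM Tris, pH 8.0, with 0–1 M NaCl. Pool fractions free of complex and intact monomer on SDS-PAGE, and confirm the cut by mass spectrometry.
4. Record reference and polymer in one buffer at 328 K.
5. Assign the more plentiful Glu-C product near 321 K. Transfer assignments first within 0.05 ppm in ¹H, accepting larger moves only if structurally sensible.
6. Map Δδ = √[ΔδH² + (ΔδC/4)²] onto the structure.

The subtraction also supplies a check: a difference seen only against the Glu-C product belongs to the second bracket. Agreement with the chymotrypsin product establishes the subunit's conformation, but constrains its linkage only indirectly.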